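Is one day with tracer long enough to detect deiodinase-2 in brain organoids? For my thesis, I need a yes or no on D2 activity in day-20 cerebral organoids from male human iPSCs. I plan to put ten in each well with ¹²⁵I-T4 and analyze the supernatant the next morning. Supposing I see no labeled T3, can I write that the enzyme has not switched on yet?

No. Organoids like these can leave the medium without detectable labeled T3 for a day even though their sonicates convert T4 to T3. Assay sonicates instead.

Wash organoids of equal age in cold PBS and sonicate them on ice in 0.1 M PBS, 1 mM EDTA and 0.25 M sucrose. Measure protein, then incubate with 0.5 µM T4, 10 nM unlabeled T3, and outer-ring ¹²⁵I-T4 purified on LH-20 that day. Include blanks without tissue.

Reasonable conditions to pilot are 50–100 µg protein, 20 mM dithiothreitol and 100,000 cpm in 200 µL for 1–3 hours at 37°C. Separate the products by radiochromatography, checking for linearity, T4 use below 20%, and comparable labeled T3 and iodide.

Your rate is 2 × net fraction of counts in T3 × total pmol T4 ÷ (mg protein × hours), with the two covering label lost as iodide. Expect a few pmol per mg per hour.

Disrupted tissue doesn't tell you how much T3 living cells make, so call the result D2 capacity in your thesis.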